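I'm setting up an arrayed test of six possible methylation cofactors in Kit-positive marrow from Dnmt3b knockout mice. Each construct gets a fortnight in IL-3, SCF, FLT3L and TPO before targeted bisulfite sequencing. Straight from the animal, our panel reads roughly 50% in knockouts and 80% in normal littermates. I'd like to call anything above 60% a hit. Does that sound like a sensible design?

An empty vector could pass that threshold. These knockouts still make DNMT3A, and cells with working DNMT3A restore part of their missing methylation during cytokine expansion, most likely because its expression remains high.

Start by carrying empty-vector cells through the whole fortnight. Calculate f = (pilot − 50)/30, the share of the deficit that disappears unaided. This pilot matters because the effect is known from few replicates in a single culture system. Until you have it, treat 0.25 to 0.5 as a guess for f. That predicts a background of about 58–65%, straddling your cutoff.

Budget for the high end, where a perfect cofactor has just 15 points left to restore. With variance unchanged, replication scales as 1/(1 − f)², so allow about fourfold more than a 30-point effect would need.

Put empty vector and wild-type DNMT3A in every batch. Call hits by testing against that batch's empty-vector value, C, allowing for six comparisons, and size each as (construct − C)/(80 − C). Finally, retest hits in Dnmt3a-null cells, where a cofactor that needs DNMT3A should fail.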